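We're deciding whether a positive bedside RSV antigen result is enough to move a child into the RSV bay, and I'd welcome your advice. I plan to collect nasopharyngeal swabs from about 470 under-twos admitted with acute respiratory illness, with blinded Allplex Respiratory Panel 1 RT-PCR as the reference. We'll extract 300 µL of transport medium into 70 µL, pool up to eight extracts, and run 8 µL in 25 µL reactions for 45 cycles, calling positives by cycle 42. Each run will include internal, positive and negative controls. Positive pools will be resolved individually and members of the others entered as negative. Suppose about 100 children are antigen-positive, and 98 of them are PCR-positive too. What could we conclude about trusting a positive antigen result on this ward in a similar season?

Let's put the relevant number on the board first. Of 100 antigen-positive children, 98 are confirmed, giving a positive predictive value of 98%, with a 95% interval of roughly 93% to nearly 100%.

Now we ask what pooling could do to it. Eightfold dilution costs about three cycles, so a sample near the detection limit could be missed. But antigen tests need far more virus than PCR does, and true antigen positives will usually cross threshold many cycles before 42. We also resolve positive pools individually, so a child cannot be confirmed on someone else's RNA. Any pooling miss among our 100 would turn a true positive into an apparent false positive, which can concern at most the two discordant children. We can simply retest those individually. Missed weak infections would mainly be among antigen-negative children, flattering sensitivity while leaving our predictive value alone.

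Next we consider prevalence. If we take sensitivity as roughly 80% for illustration, about a quarter of these children have RSV, and the false-positive rate is around 0.6%. A similar season should give a similar answer. At 5% prevalence, the predictive value would fall to roughly 88%, so we should be more cautious out of season, but that is outside the question here.

We can conclude that a positive bedside result is trustworthy enough to move a child into the RSV bay on this ward in a similar season. We would expect about two in 100 children moved to lack RSV, with around seven at the pessimistic end of the interval. A positive result does not exclude a second virus, and a negative one does not rule out RSV, so we would keep our usual precautions and individual PCR for especially vulnerable children.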